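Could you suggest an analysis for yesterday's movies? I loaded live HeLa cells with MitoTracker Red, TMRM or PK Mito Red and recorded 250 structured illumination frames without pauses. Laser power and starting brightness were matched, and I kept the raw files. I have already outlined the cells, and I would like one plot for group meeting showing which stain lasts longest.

Rank the stains by signal inside mitochondria. Illuminated mitochondria can release dye into the endoplasmic reticulum (ER), where it still glows, so your outlines alone could pick the wrong winner.

Threshold every frame afresh with Otsu, checking that the masks keep dim mitochondria and omit ER. On averaged raw images, take the masked mean, subtract cell-free background, and divide by the corrected first-frame value. Plot this beside the whole-cell equivalent and compare frames to 20% loss. A higher whole-cell curve suggests leakage. Score staining outside mitochondria and mitochondrial widening separately.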